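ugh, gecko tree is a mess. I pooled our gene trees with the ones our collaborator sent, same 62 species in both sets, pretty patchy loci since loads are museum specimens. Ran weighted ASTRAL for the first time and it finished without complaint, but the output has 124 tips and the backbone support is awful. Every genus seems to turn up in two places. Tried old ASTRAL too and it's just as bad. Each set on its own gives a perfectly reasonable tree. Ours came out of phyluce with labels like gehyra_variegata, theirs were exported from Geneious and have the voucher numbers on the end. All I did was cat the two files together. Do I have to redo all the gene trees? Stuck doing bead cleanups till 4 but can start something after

No, your gene trees should be fine. The two sets use different labels, so ASTRAL treats your 62 species as 124. No gene tree contains tips from both sets, so it has nothing to join them with, hence the doubled genera and awful backbone. Relabelling should take about half an hour after your cleanups.

1. List the labels in each file. With Newick Utilities, run `nw_labels -I theirs.tre | sort -u > theirs.txt`, then do the same for yours. Use the whole file, since any one patchy locus will miss species.

2. Make map.txt with their label followed by your matching label, one pair per line. Check it by eye, because voucher formats vary and capitalisation matters. Geneious labels can also contain spaces and quotes, so if you see those, replace the spaces with underscores and remove the quotes in a copy of the tree file first.

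3. Run `nw_rename theirs.tre map.txt > theirs_fixed.tre`, then `cat ours.tre theirs_fixed.tre > pooled.tre`.

4. Check that `nw_labels -I pooled.tre | sort -u | wc -l` gives 62. Anything higher means some names still differ.

5. Check that both sets use the same kind and scale of support, since weighted ASTRAL uses those values as weights. If one runs from 0 to 1 and the other from 0 to 100, rescale. If they are different measures altogether, use unweighted ASTRAL as a cross-check.

6. Rerun on pooled.tre. You should get 62 tips, with the duplicate genera gone.

If they have several vouchers per species within a tree, keep the labels and give ASTRAL a mapping file with `-a` instead. The two programs document different mapping formats, so follow the one for your version.

Also ask your collaborator which loci they used. If both sets include the same UCEs, pooling counts those twice and inflates support. Keep the better-sampled tree for each shared locus, or merge the sequences and rebuild just those trees.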